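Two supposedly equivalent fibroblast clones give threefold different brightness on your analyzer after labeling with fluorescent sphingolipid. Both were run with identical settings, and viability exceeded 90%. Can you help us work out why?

My first suspicion is a difference in labeling or culture state, since cell density changes the probe available per cell. Repeat with matched cell numbers, confluence and harvest timing, using one serum-free labeling mix.

Check your existing files too. Higher scatter in the bright clone suggests larger cells, so compare singlets in overlapping scatter gates, and subtract each clone's unlabeled signal.

If the gap persists, compare cells labeled cold with cells subsequently warmed and stripped of surface probe using defatted BSA. A difference in the cold points to loading or surface area, while one appearing only after warming suggests uptake, recycling or metabolism.

Clones can really differ this much, so test several more before attributing it to genotype. Send us the FCS files and probe name, and we can check the gating.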